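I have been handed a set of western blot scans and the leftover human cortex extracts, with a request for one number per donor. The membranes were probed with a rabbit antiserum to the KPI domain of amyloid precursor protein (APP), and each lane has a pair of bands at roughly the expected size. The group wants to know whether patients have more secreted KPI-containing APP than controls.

Ordinarily I would add everything from 100 to 130 kDa and label it secreted APP, but that assumes both bands are cleavage products. The pair looks like sAPPα and sAPPβ, yet anti-KPI can pick up something near 100 kDa that antibodies to neither fragment recognise. It could be immature APP or APLP2. That observation rests on one antiserum, so I need to test ours.

I will run pooled leftovers on a 7.5% gel, with anti-KPI in one colour, mouse cleavage-specific anti-sAPPα in another, and anti-sAPPβ in neighbouring lanes. My target is the KPI band coinciding with the upper sAPPα band, since the lower sAPPα band comes from KPI-free APP695. I will carry that ladder position over to the scans, end identical boxes at the dip above 100 kDa, and normalise to loading.

I also need the buffer recipe. Detergent would bring along full-length APP, which I cannot separate reliably by size. Unless a C-terminal antibody excludes it, my column heading will be "APP-KPI immunoreactivity", and secretion will need cleavage-specific blots.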